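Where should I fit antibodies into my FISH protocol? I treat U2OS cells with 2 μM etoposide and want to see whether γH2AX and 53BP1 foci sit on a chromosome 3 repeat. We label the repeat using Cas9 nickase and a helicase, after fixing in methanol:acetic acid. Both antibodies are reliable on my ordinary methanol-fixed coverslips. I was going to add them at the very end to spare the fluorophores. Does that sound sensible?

Put them at the start. That fixative pulls histones out, and with such mild damage you could see almost no γH2AX. Some 53BP1 would remain visible, fooling you into trusting the slide. Once the primary and secondary are both bound, though, the signal withstands acid and counts hardly change.

Give the cells 5 minutes in prechilled 100% methanol at −20°C, rinse in PBS and block with 1% BSA. Apply primaries overnight at 4°C, then Alexa Fluor 488 and 555 secondaries for an hour at room temperature. Only now use fresh, cold 1:1 methanol:acetic acid, for 20 minutes at −20°C. After three PBS washes, do your FISH at 37°C. Skip protective formaldehyde, which probably obstructs Cas9.

Contrast and colocalization scores may drop, so choose thresholds on finished slides and keep comparisons within this protocol.

Labs report mixed success, so test it yourself. At 0, 1, 10 and 100 μM etoposide for two hours, compare methanol only, acid first and acid last. Acid last should match methanol only, including when you recount after FISH.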